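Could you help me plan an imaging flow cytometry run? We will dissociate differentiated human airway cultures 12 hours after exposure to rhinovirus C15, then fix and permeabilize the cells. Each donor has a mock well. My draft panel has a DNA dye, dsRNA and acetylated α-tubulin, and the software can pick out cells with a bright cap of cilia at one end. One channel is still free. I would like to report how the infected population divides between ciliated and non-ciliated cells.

Ciliated cells infected with rhinovirus C can lose their apical acetylated tubulin by 12 hours while retaining nuclear FOXJ1. Your cap detector would therefore put them in the wrong gate, so spend the free channel on FOXJ1.

1. If the dsRNA and FOXJ1 antibodies are both mouse, choose different isotypes and matching secondaries. Add conjugated anti-tubulin last.
2. Gate focused single cells, and set the nuclear FOXJ1 boundary using capped and uncapped mock cells from the same donor.
3. Classify all FOXJ1-positive events as ciliated. Include and flag FOXJ1-negative events with unmistakable cilia.
4. Export tubulin distribution as a separate readout: apical, dispersed or absent.
5. For each donor, divide ciliated dsRNA-positive events by all scorable dsRNA-positive events, and compare this with the cap-only result.

The evidence is thin and not every lab agrees, so test it in your run. Dissociation can damage cilia, and immature cells express FOXJ1 too. Look for more capless FOXJ1-positive cells in the infected gate than among uninfected or identically processed mock cells.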